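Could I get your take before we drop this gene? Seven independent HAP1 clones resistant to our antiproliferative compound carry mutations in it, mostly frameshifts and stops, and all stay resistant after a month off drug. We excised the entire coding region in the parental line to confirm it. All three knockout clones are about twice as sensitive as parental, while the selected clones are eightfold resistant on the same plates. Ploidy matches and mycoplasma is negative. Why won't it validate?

Keep the gene. My best bet is that your selected alleles make a shortened protein that causes resistance, which a complete deletion wouldn't reproduce. Losing an inhibitory domain or degradation signal can increase activity, as with PPM1D truncations, and the sensitivity of your knockouts fits that well.

Plot the mutations along the transcript first. Clustering in the last exon, or the final 50 or so bases of the penultimate one, suggests truncations that escape nonsense-mediated decay. Early clustering suggests translation restarting downstream, while hits in one internal exon suggest in-frame skipping. Follow up with RT-PCR and a western using antibodies against both ends.

The decisive experiment is to delete the mutant gene in two resistant clones and recreate one or two exact alleles in the parent. Compare about three clones of each in full dose responses. I'd expect deletion to abolish resistance and the knock-ins to confer it. For a quicker look, cut parental cells with a guide at the mutation cluster and see whether drug enriches frameshifts over two weeks.

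Less likely, your excision removed an embedded enhancer or noncoding RNA, masking resistance from losing the protein. In that case, wild-type cDNA won't restore the knockouts to parental sensitivity, and knockdown in the parent should give resistance. Only if resistance survives deletion and the knock-ins do nothing would I hunt for another shared driver.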